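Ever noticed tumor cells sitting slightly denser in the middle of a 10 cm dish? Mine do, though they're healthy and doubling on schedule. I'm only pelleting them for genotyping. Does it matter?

No, it doesn't matter for genotyping. A slightly denser center is common, usually because swirling medium carries cells inward before they attach. It has no effect on their genotype, so harvest the whole dish as usual.

If you want an even layer for a later assay, slide the freshly seeded dish back and forth, then side to side, without swirling, and let it sit level for about 10 minutes before moving it gently to the incubator.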